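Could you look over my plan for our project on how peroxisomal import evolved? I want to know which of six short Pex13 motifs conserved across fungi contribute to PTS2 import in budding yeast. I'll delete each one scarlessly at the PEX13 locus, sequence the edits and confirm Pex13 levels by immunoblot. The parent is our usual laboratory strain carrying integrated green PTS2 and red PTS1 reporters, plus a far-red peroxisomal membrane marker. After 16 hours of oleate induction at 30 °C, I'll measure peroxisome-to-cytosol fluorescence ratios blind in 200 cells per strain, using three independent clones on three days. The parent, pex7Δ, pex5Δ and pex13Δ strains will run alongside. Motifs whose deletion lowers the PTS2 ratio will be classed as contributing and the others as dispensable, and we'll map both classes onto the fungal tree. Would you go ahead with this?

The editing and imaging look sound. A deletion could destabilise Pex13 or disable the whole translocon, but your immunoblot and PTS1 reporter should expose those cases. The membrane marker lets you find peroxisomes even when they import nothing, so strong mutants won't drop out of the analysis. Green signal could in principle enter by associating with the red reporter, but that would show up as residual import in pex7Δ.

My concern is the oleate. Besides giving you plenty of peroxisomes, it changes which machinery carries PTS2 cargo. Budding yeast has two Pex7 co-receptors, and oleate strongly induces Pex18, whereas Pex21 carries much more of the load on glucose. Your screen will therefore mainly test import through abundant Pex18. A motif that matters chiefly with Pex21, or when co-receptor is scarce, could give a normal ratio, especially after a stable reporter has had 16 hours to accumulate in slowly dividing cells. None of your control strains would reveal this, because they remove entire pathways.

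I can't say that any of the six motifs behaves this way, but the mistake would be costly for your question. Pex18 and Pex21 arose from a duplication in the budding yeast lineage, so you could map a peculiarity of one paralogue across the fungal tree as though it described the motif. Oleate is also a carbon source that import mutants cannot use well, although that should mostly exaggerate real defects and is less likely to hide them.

The co-receptor worry points to a broader question: does any of your strains make the delivery machinery work near its limit? Whichever co-receptor is used, the cargo rides on Pex7, which is recycled and also continually made. If cells have more than they need, a deletion could waste much of it and still leave the ratio unchanged. Changing the medium would not reliably remove that reserve, and pex7Δ cannot measure it. This is only a possibility for your motifs, but it undermines every negative call.

Before mapping, I would put Pex7 under adjustable repression in the parent and each apparently normal mutant. Find a low level at which the parent still imports well, and verify by immunoblot that the mutants have the same amount. Then repeat the imaging. Loss of PTS2 import with PTS1 intact identifies a motif needed when carrier is scarce. Report the others as showing no defect in oleate at the Pex7 levels tested, which also leaves a Pex21-specific role open.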